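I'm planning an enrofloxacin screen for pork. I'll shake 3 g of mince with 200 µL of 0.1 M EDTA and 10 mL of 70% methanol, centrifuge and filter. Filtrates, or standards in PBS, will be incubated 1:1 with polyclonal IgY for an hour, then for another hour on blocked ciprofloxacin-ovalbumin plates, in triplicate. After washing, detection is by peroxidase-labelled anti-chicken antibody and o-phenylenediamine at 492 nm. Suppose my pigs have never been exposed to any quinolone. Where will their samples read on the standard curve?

In a competitive assay, anything that reduces the antibody captured on the plate is read as drug. Suppose, then, that the standards give a good curve and the triplicates agree, yet untreated pigs test positive. The cause would have to be something present in the samples and absent from the standards, which points back to the undiluted extract.

The main candidate is methanol. The extractant supplies 7 mL in roughly 12.4 mL of liquid, counting water from the meat, so the filtrate is about 55–60% methanol. Mixing 1:1 leaves nearly 30%, and the IgY spends two hours in it, including the whole period of plate binding. Many antibodies tolerate 5–10%, but 30% commonly weakens binding substantially. The extract also has less salt and a lower pH than PBS and carries soluble meat components, which may add to the effect. Even a 10–20% loss of signal could cross a typical detection threshold, and a loss at least that large is plausible here. PBS standards cannot reveal it.

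Inhibition of the peroxidase by EDTA or methanol is much less credible, because both are washed away before the conjugate is added.

The drug-free samples will therefore most likely give a lower absorbance at 492 nm than the zero standard and read as apparent enrofloxacin, potentially as false positives. The apparent concentration depends on this IgY's solvent tolerance and must be measured. The remedy is to dilute the filtrate about five- to tenfold in buffer, if sensitivity allows, or to evaporate it and reconstitute in PBS, and to prepare standards in identically treated blank pork extract. Comparing PBS, a meat-free extraction blank and blank pork extract will separate solvent from tissue effects, and known negative pork should set the cutoff.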